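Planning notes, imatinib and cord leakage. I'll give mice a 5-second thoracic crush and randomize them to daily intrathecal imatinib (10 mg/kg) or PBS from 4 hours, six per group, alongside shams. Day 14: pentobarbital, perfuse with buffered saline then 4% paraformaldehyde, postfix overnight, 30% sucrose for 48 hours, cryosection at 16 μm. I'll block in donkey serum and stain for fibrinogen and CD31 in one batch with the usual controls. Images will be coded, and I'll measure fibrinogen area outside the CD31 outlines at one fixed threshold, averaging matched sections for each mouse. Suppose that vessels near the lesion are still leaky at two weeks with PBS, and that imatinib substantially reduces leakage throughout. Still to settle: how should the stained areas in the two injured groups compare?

The imatinib group should have a clearly smaller extravascular fibrinogen area than the PBS group. Expect the most staining in and around the lesion with PBS, less with imatinib, and very little in shams.

Fibrinogen is a large plasma protein, about 340 kDa, that an intact blood–spinal cord barrier excludes. Where vessels leak, it enters the tissue and is partly retained as fibrin. Two weeks of reduced leakage should leave less of it outside the CD31 outlines. Treated cords will probably remain above sham, since the crush causes bleeding before the first dose and the remaining leakage continues to deposit protein.

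Could perfusion, processing or nonspecific binding put signal outside intact vessels? Saline clears most luminal fibrinogen before fixation holds the remainder in place, and any residual artefact would have to differ between the injured groups to distort this comparison. They share the same injury, processing, staining batch and threshold, and the images are coded. Shams will show the signal obtained with an intact barrier, while the staining controls will show background binding. This should add only a small baseline to both groups.

Compare the six mouse averages per group and report the difference with its confidence interval. A smaller area with imatinib supports reduced leakage over the period up to day 14, although the percentage change in area need not equal the percentage change in permeability.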